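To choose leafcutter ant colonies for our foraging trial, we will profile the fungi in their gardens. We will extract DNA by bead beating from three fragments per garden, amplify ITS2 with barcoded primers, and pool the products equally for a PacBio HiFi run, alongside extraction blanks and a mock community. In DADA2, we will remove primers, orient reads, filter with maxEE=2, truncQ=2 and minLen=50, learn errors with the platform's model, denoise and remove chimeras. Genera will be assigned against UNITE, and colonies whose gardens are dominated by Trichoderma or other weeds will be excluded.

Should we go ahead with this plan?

The setting I would question is truncQ=2. It comes from Illumina processing, where a quality score of 2 marks the start of an unreliable tail, so cutting there loses little. In HiFi reads, a very low score can occur at a single uncertain base, often in a homopolymer, within an otherwise excellent sequence. DADA2 will still cut at that base, discarding the read if fewer than 50 bases remain and otherwise keeping a stump.

Because homopolymers belong to particular ITS2 sequences, those losses could fall heavily on particular fungi. A healthy garden is mostly one Leucoagaricus clone. If its sequence has a troublesome run near the start, many cultivar reads could vanish together, leaving a minor Trichoderma population looking dominant. I can't tell whether your cultivar has such a run, but the consequence would be rejecting healthy colonies. All three fragments would share the bias, and the mock community could look fine unless it contained a similarly affected sequence.

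The other concerns seem smaller. An amplicon this short gets many HiFi passes, so maxEE=2 should retain most intact reads, even with one doubtful base. You have avoided a fixed truncation length, which would mishandle natural ITS2 length variation. Blanks cover reagent contamination, which is unlikely to overwhelm so much fungal biomass, and three fragments give reasonable protection against patchiness when the question is gross dominance.

Go ahead with the laboratory work, but set truncQ=0 and let maxEE do the quality filtering. Before excluding any colony, compare its read counts before and after filtering, and if the loss is large, classify the discarded reads to make sure they are not mostly the cultivar.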